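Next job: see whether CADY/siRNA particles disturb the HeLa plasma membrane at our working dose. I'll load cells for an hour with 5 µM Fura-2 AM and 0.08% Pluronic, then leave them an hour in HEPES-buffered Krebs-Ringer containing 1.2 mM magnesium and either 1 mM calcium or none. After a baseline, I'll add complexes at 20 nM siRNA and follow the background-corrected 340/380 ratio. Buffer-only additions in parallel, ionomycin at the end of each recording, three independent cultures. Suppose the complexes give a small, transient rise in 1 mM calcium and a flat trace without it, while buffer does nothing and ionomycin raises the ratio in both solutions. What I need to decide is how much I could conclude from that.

The obvious reading is that the complexes let a little extracellular calcium cross the plasma membrane, after which the cells restore their resting level. The buffer control excludes an addition artefact, and the flat calcium-free trace argues against both release from internal stores and an optical effect of the particles, which should appear in either solution.

What could undo this is the hour without calcium. If that emptied the endoplasmic reticulum, complexes that normally release stored calcium would also give a flat trace, and I would mistake release for influx. The stores would need to be nearly exhausted for the response to vanish. However, the solution contains no chelator, so depletion should be gentler than with EGTA, and ionomycin still raises the ratio in it. With only trace calcium outside, a clear ionomycin rise comes mainly from inside the cells. There is therefore stored calcium left to release and working dye to report it. Partial depletion might shrink a release signal, but is unlikely to erase it consistently in three cultures.

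The size and shape of the response also matter. External calcium is roughly ten thousand times the resting cytosolic concentration, so even a slight leak can register. Large, persistent holes should give a sustained rise, often with loss of dye at both excitation wavelengths. A small rise that returns to baseline fits limited entry that the cells readily handle. Fura-2 does not identify the route, so this could be brief lipid disruption or the opening of channels.

The influx reading holds. I could conclude that CADY/siRNA at 20 nM siRNA causes a small, transient calcium entry across the HeLa plasma membrane, with no sign of sustained permeabilisation during the recording. I would report it in those terms, without claiming that the particles form pores.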